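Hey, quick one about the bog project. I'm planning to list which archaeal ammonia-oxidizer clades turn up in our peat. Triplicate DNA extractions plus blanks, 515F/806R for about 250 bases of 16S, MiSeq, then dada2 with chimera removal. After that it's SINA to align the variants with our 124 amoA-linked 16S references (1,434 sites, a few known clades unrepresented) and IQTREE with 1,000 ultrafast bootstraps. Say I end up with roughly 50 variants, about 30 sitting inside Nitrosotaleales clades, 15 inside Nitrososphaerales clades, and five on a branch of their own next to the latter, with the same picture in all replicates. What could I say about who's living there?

The main thing I'd weigh is how much you can ask of 250 bases against a 1,434-site alignment. Your longer references supply the backbone of the tree, so each variant only has to find its place on it. V4 generally carries enough differences to separate Nitrosotaleales from Nitrososphaerales, and short reads mostly cost you resolution among close relatives. They're very unlikely to have put 45 variants in the wrong orders. Report finer clade names where support is good, around 95% or more for ultrafast bootstraps, and use the order elsewhere.

Read length matters more for the five, since a handful of shared substitutions can pull short sequences onto their own branch. Finding them in every extraction, with clean blanks and chimeras removed, argues that the sequences are really in the peat, although it doesn't test their placement, because the same sequence will land in the same spot each time. Even a correctly placed branch could simply be one of the known clades your references lack. That would matter if you were announcing a new lineage, but for an inventory you can list them as unassigned and the rest is unaffected. A search against a broader 16S database may well give them a name.

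So you could say that your peat consistently contains members of two archaeal ammonia-oxidizer orders, Nitrosotaleales with about 30 variants and Nitrososphaerales with about 15, plus five unassigned variants branching near Nitrososphaerales. That makes good ecological sense, as Nitrosotaleales are characteristic of acidic soils and some Nitrososphaerales clades are common there too. Those numbers describe sequence diversity, so use read proportions for a rough idea of which group is more abundant. Your list is that both orders are present, with Nitrosotaleales the richer in variants and one small related group still to be identified.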